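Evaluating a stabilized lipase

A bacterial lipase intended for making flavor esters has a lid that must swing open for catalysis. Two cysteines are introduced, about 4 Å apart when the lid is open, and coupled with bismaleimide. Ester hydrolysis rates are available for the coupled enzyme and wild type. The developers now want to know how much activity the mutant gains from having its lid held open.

The customary control, uncoupled mutant in 10 mM DTT, may already be pinned open by a spontaneous disulfide, hiding the gain. Expect it to behave as locked. Titrate fresh DTT from 0 to 150 mM against uncoupled, coupled and wild-type enzyme, subtracting enzyme-free blanks. Bismaleimide resists DTT, so losses unique to the uncoupled mutant indicate unlocking. Compare rates at the lowest concentration where the uncoupled-to-coupled ratio reaches its floor, maintaining it throughout. This may exceed 50 mM, but the evidence is slim, so confirm reduction by mass spectrometry.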